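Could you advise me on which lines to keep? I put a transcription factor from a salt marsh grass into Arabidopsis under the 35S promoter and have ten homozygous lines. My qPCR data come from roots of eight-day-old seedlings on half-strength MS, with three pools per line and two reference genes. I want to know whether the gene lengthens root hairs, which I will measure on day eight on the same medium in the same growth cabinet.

Most people would start with the strongest expressers in the existing data, and that is right here. Such a ranking can mislead when plants are later tested under stress, which may lower even a 35S-driven transcript. You will score root hairs at the age and under the conditions you already sampled, so your measurements apply directly.

Calculate ΔCt = Ct(transgene) − mean Ct(references), average the pools, and keep the three independent lines with the lowest values. Grow them beside wild type and see whether hair length follows expression.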